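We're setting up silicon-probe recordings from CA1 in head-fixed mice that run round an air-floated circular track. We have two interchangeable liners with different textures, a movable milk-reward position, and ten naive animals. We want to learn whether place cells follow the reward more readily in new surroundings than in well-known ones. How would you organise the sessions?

Reply: Start from the fact that an animal's new surroundings will also be its second. Lessons from a first encounter with a task can colour later ones, and a single comparison lumps this together with novelty.

With your liners, that could make novelty seem to drive reward following when history does. On treadmill belts, a second environment can stay dominated by goal-referenced cells despite matched training. The finding is thinly supported and inconsistent across labs, so treat it as a possibility to test on a floating track.

Counterbalance the starting liner, train with a fixed reward, and count laps. Schedule three tests: before the second liner is ever fitted, on its first use, and once its lap count equals the first's. Each needs about 100 laps, a half-circuit reward move, and 100 more. Keep some mice on one liner for all three. In the switched mice, recovery at the last test would favour novelty, whereas a continuing bias beyond that of the controls would favour order.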